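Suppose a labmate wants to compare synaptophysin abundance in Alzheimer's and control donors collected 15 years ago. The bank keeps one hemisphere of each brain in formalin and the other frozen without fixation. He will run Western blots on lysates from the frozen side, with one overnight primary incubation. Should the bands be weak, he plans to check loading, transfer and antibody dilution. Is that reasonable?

Sections of human brain that has spent years in fixative stain faintly or superficially with some antibodies, even after 72 hours. For those sections, one or two further three-day rounds of fresh primary improve labeling and should be tried before the material is abandoned.

His samples, however, were never fixed, and the extracted proteins will sit on a membrane. The formalin-stored hemisphere plays no part in the measurement. He should keep the overnight incubation, include a positive-control lysate, verify loading and transfer with a total-protein stain, and titrate the antibody if needed. The plan can proceed as written.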